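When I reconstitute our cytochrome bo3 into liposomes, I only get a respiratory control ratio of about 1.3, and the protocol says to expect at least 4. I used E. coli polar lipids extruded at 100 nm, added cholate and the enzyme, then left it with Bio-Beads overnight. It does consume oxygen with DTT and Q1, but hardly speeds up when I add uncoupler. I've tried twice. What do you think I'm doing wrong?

Most likely your vesicles are leaking protons because cholate remains. With no gradient holding the enzyme back, the uncoupler has nothing to release. Bio-Beads remove cholate less efficiently than Triton, and a single addition often falls short. The other good candidates are enzyme that never incorporated, too much enzyme per vesicle, and an assay that hides the coupling.

Check the assay first, since that takes minutes. DTT and Q1 consume oxygen on their own, so subtract the rate without enzyme, using about 2 mM DTT and 20 to 50 µM Q1. Then try 1 µM valinomycin plus 1 to 5 µM fresh CCCP in buffer containing 50 to 100 mM KCl. Titrate the CCCP, because excess can inhibit.

For the next batch, use lipid at 5 to 10 mg/mL with about 0.5% cholate. Add concentrated enzyme to limit detergent carryover, aiming for a few molecules per vesicle, roughly 100:1 to 200:1 lipid to protein by weight. After 30 minutes, add washed, wet Bio-Beads at about 80 mg/mL for two hours at room temperature, then a fresh portion overnight at 4°C and another for two hours in the morning. Dilute, pellet at 200,000 g for an hour and resuspend gently. Assay that day without freezing. I'd also put half the mixture through a PD-10 column instead of beads, as gel filtration removes cholate quickly and well.

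If the ratio stays low, trap pyranine inside, remove the external dye and give a small acid pulse. Equilibration within seconds means a leak. If protein-free vesicles leak only after cholate treatment, blame detergent, and fall back on dialysis with three buffer changes. If untreated ones leak too, replace the lipid, which may have oxidized. If the proteoliposomes are tight, float them through a sucrose gradient and assay the top band. A better ratio there means free enzyme was masking the coupling, so titrate cholate from 0.4 to 0.8% to improve insertion.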